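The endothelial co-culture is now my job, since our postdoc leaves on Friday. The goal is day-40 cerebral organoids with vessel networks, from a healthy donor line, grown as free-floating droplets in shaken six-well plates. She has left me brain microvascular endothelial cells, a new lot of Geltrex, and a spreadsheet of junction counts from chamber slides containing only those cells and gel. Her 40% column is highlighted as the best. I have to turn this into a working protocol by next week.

What does the gel have to do here? It has to stay in one piece and bring the cells to the organoid. As it breaks down and the tissue enlarges, the cells land on the surface, build networks and grow in. The slides had no tissue to land on, so low counts in dense gel rule nothing out. Copying the highlighted value could leave me 40 percentage points too dilute.

Even 60% droplets are easily broken, despite their better branching. At 95%, slower degradation delays the cells, and vessels tend to be broad, scarce and disconnected. I will start at 80%.

On day 8, I will prepare 10 million cells per mL in cold endothelial medium. Each organoid gets 5 µL mixed on ice with 20 µL of Geltrex, which makes 50,000 cells per droplet. I should resist adding more, because half a million would settle in layers. The cells must go in before gelation, since adding them afterward makes less stable networks.

I will embed on dimpled Parafilm, allow 30 minutes at 37°C, and gently wash the droplets into anti-adherence-treated six-well plates. Their feed will be endothelial and organoid media at 1:7, plus 50 ng/mL VEGF. After three stationary days in the expansion version, they move to the maturation version at roughly 85 rpm, tuned to our shaker, with changes every three to four days until day 40.

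My lot is untested and the stability boundary is only loosely known. I will include organoids at 70% and 90%, keeping 2,000 cells per µL and identical handling. I need intact droplet counts, droplet area over time, CD31 coverage, junction density, free ends and sections showing ingrowth. Only inadequate networks on the organoids, together with softer droplets that survive, would justify more dilution. I cannot claim flow or barrier function from these readouts.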